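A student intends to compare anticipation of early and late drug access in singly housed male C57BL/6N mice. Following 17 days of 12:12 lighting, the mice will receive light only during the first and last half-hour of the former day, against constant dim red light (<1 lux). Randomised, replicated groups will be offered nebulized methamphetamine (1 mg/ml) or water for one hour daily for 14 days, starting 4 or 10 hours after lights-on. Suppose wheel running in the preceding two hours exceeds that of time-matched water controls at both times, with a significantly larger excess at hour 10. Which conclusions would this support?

Two light pulses marking dawn and dusk form a skeleton photoperiod. Mice already entrained to 12:12 normally keep their activity in the former night, while the dark daytime reveals running that light would otherwise suppress. Could the switch move their clocks enough to mislabel the sessions? The pulses fall at the established transitions and continue to reset the clock daily, and red light below 1 lux has little effect. Any adjustment should be small beside the six hours separating sessions, and water controls share the same lighting. Hours 4 and 10 therefore remain early and late subjective day.

Running is measured before each session, about 21–23 hours after the previous one ended, so it is not acute drug stimulation. Time-matched controls account for the apparatus and the normal rise in activity towards dusk.

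The results support two conclusions: these male mice anticipate daily methamphetamine access at both times, and their anticipatory running is stronger before late access than before early access.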